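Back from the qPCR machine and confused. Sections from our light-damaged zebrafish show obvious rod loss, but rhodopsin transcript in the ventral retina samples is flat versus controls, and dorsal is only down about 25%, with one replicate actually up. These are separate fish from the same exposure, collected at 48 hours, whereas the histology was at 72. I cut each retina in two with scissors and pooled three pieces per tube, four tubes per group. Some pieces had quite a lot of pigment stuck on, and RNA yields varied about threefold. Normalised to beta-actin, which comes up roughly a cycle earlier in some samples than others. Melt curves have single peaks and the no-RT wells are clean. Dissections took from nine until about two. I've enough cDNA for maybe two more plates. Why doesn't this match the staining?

My best bet is that sampling time and normalisation are blurring a real decline, which may also be smaller at 48 hours than your 72-hour sections suggest. Flat ventral values could simply be right, especially if you cut through the optic nerve. It lies ventral of centre, and rod loss can form a narrow band just above it, which would end up in your larger "dorsal" piece. Check where the loss sits in your sections relative to your cut, because half a retina includes plenty of surviving rods that dilute the lesion.

Rhodopsin transcript varies through the day in zebrafish, so five hours of dissection matters, especially if you did one group first. Beta-actin can also shift with injury, and one cycle is twofold, much larger than your 25% effect. That spread is harmless if it just reflects input, but suspicious if you reverse transcribed equal amounts. Melanin adds another problem by inhibiting reverse transcription and PCR. Photoreceptor material also tears away with the pigment epithelium, so your cleanest pieces may have lost some rod RNA.

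Before using more cDNA, plot the raw Cq for both genes against dissection time, group, yield and pigment, looking particularly at the replicate that went up. A rhodopsin trend with time suggests the clock, while actin differing by group suggests a poor reference.

Use part of the first plate for fivefold dilutions of a few pigmented and clean samples. Each step should add about 2.3 cycles, and a smaller shift suggests inhibition. On the second, run all samples at a dilution that behaves, with rhodopsin, a second rod marker such as gnat1, and two references such as rpl13a and eef1a1l1, splitting by gene across the plates if needed. If both rod markers now fall, the measurement was the problem. If they stay flat, timing or spared tissue is likelier, although dilution can't repair inhibited reverse transcription. For that, clean up any remaining RNA and remake the cDNA.

Next time, collect at 72 hours within a one-hour window, alternating groups, and fix one eye from each fish while extracting the other. Cut midway between the dorsal and ventral margins, or take the central band as its own sample.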